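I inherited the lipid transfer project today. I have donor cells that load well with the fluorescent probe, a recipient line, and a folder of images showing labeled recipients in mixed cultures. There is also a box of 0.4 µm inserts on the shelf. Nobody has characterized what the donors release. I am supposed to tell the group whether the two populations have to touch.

My first impulse is to use the inserts, but what would dark recipients tell me? Perhaps they need contact. Or perhaps the lipid leaves in big vesicles or budded droplets that cannot get through the pores. I would see the same picture either way. So I need unfiltered conditioned medium running beside the inserts from day one.

I'll label and wash the donors, save the last wash, and leave them in dye-free medium for about 24 hours. The harvest is where I could spoil things. My usual 0.22 µm filtration would bring the sieve straight back, and a hard spin or a freeze could cost me large carriers too. I'll use just 300 × g for five minutes, keep whatever lipid floats, and look for stray donors under the microscope.

Recipients in a 24-well plate will get 500 µL each. Neighboring wells will get inserts at the same cell ratio, or the saved wash to reveal leftover dye. I could add 1 or 3 µm inserts, provided donors don't crawl through.

Medium and inserts won't deliver identical doses on identical schedules, so I also want a portion of that medium put through a 0.4 µm filter. After subtracting background, 1 − (filtered / unfiltered) gives me the share lost. The probe might simply stick to the filter, which I can check using albumin-bound probe alone.

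I'll image at 6 and 24 hours, go longer if signal is still rising, and take confocal stacks to be sure it is inside.

If both routes work, I can report that contact isn't needed and some carriers are small. If only unfiltered medium works, contact still isn't needed, and I have a lead on something large. If neither works, I'll compare fresh mixed cultures before arguing for contact. The case for size exclusion is thin, so I won't name a carrier until I've isolated and imaged it.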